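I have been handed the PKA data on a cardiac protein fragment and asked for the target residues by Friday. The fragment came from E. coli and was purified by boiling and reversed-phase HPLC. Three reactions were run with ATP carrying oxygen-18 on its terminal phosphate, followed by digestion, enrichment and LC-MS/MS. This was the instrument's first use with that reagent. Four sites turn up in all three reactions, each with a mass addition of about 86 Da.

My first question is whether these phosphates could have been there anyway. Bacterial substrate can give sporadic, well-scored sites without added kinase. With ordinary ATP, I would need replicated substrate-plus-ATP controls, processed identically, and would accept only sites that rose above them. How often that background matters seems to differ between labs.

But these additions are 86 Da, and ordinary phosphate adds 80. The extra six come from three heavy oxygens, so this phosphate came from the ATP in our tubes. The host could not have supplied it, and neither could leftovers from earlier projects on the column. A bacterial kinase travelling with the fragment is not a realistic source after boiling and reversed-phase purification.

So I can read the list in the normal way. I will check the mass shifts and localisation in the spectra, and search for ordinary phosphate out of interest, to see whether our batch carries any. Then I will note coverage gaps and report the four labelled residues as in vitro targets of our PKA preparation.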